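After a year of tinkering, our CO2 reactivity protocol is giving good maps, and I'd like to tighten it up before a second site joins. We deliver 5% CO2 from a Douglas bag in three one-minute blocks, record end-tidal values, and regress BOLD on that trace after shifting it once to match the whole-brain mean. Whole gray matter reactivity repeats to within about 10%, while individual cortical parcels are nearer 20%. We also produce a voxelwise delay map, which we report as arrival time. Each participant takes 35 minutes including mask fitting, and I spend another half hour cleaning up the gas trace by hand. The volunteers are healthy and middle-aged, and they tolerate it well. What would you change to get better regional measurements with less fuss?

I'd replace the single global shift with a voxelwise lag fit. One shift underestimates reactivity wherever the response is early or late, so this is your likeliest regional gain, and you can test it on existing repeat scans. Search roughly 10 seconds earlier to 20 seconds later than the global lag, in steps of about 0.5 seconds, with motion and drift in the same model. Rapidtide or phys2cvr can do this. If the lags are noisy, fit parcel averages instead.

I'd also rename the arrival time map as relative response delay. With CO2 blocks, it mixes blood transit with how quickly vessels dilate. If you need arrival time itself, add multi-delay ASL.

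For the gas trace, automate end-tidal peak detection, reject incomplete breaths against a rolling median, interpolate, and inspect one plot per person. Record scanner triggers alongside it, and validate the script against your hand-cleaned traces.

Your 10% and 20% repeatability is respectable, so I'd keep the Douglas bag. If parcels remain too noisy, add two more blocks, which costs about four minutes. For regional patterns, dividing by whole gray matter reactivity removes shared session variation, but report absolute values in percent per mmHg too.

Before the second site starts, match the mask, sampling line, analyzer calibration, echo time and voxel size, then scan three to five volunteers at both.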